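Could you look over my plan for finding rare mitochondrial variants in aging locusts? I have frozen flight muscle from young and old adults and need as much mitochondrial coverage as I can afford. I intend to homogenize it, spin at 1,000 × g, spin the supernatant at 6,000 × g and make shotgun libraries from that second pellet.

Keep the 6,000 × g supernatant, spin it at 13,000 × g for 10 minutes at 4 °C, and extract that pellet. Nuclear DNA can survive 1,000 × g, leaving your intended pellet no better than unfractionated muscle. The middle spin serves to discard this contamination.

These settings come from moths, so try middle spins of 2,000, 4,000, 6,000 and 8,000 × g. Compare mitochondrial-to-nuclear qPCR ratios in both pellets against homogenate, and choose the force giving the best final ratio with sufficient library DNA.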